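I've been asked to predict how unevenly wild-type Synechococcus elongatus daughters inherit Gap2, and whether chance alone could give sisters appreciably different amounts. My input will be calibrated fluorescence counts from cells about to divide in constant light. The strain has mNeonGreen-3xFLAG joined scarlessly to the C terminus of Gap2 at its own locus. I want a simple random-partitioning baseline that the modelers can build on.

If N units go independently to either of two equal daughters, the coefficient of variation in a daughter's share is 1/√N. I need N for wild type, and the microscope won't give me that directly. In this organism and light regime, Gap2 carrying this tag runs at about half the native amount. Using it raw would inflate my predicted variation about 1.4-fold. General agreement between brightness and native abundance is no reassurance, since proteins can all be low and still rank correctly.

First, I'll verify that the line is fully segregated and free of its selection cassette. A leftover cassette with another mNeonGreen and an extra terminator usually raises the signal, and I couldn't safely credit that to Gap2.

Second, I'll count tagged subunits in predivision cells and call the mean C.

Third, and most important, I'll get r, the tagged-to-wild-type abundance ratio. That takes replicate cultures of both strains grown alike, serial dilutions of the lysates, and an antibody to Gap2 itself. I'll normalize to total protein. Prk would be a bad reference, as it declines along with its tagged partner. Without an antibody, I'll request mass spectrometry of peptides found in both versions of Gap2.

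Fourth, I'll take C/r as the native count, or simply C if r is near one.

Fifth, I'll convert subunits to units that move independently. With m Gap2 subunits per particle, N = C/(rm), so the coefficient of variation is √(rm/C). I'll state my assumed m, since subunits in one complex travel together.

The modelers will want something before I have r. Their range should cover an unchanged abundance as well as a drop much deeper than half. I'll send them √(m/(2C)) as the interim central prediction, with that range, and start the cultures for the blot.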